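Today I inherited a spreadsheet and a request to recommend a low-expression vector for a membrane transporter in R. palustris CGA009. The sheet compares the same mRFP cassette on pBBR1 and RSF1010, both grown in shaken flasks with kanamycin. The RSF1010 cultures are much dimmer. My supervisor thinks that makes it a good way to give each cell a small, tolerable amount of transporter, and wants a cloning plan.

I will first measure plasmids per chromosome, dividing marker copies by dxs copies from qPCR of mid-exponential total DNA. Under kanamycin, RSF1010 can drop below one in CGA009, so dimness could mean that most cells have no plasmid. With gentamicin it can reach tens of copies, overturning our choice.

My plan will therefore start from gentamicin at 300 µg/mL. I will confirm that it arrests wild type promptly, with no recovery over ten days on plain agar, then repeat the qPCR on the transporter construct itself, since maintenance can change with cargo.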